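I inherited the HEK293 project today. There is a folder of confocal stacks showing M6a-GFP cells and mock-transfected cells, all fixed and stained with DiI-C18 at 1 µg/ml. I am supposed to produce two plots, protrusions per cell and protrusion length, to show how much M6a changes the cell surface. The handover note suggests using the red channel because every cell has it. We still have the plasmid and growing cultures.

Having red signal in every cell does not mean I can see every protrusion. M6a tubules can be just 100–200 nm across, and DiI may fail to fill them. I would lose counts and length mostly from the M6a group, making its effect look too small.

I should trace GFP instead. That means replacing the mock group with a GFP-tagged membrane protein that gets to the surface and makes no tubules. Plain GFP would barely fill such narrow structures, and a membrane-anchored version would need validating.

The old stacks can tell me how much DiI misses, which is useful because the evidence is qualitative and from a single protein. I will trace the channels independently, divide the DiI count by the GFP count, and divide DiI length by GFP length for matched tubules, watching the longest closely. If either ratio is further below one than my retracing error allows, I will drop DiI. I cannot assume more dye would rescue it.

If we still want one stain for everything, I will make both constructs red and test NBD-C6-sphingomyelin the same way, since it fills tips better. That takes 30–60 minutes in 4% paraformaldehyde, 1–3 hours in 5 µM stain in PBS at room temperature, and gentle rinsing without detergent.

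Neither channel can show what the fixative already destroyed, and that could be around half the protrusions. I need tag counts and lengths from both groups, live and then fixed. If either goes down, I will work live with fast, gentle imaging.

For the plots, I will take about 30 cells per construct, count protrusions beyond 5 µm, keep all lengths, and log fragments apart. Quick repeated scans should expose trembling. Antibodies can collapse live tubules, so they must wait until after fixation. My axes will say "protrusions", since many could be retraction fibers.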